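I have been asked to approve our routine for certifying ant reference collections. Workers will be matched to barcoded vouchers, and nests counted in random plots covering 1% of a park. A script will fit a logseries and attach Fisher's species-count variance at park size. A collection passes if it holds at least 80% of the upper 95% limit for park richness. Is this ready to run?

Cryptic species would be the usual objection, but the barcoded vouchers address that.

My concern is that a pass depends on the edge of an interval around a mostly unobserved total. When the interval's width ignores how little was inspected, its upper limit sits too low, and a rule meant to be cautious becomes lenient.

Here that limit is the denominator of our completeness score, so we would certify collections that haven't earned it. Fisher's variance stops growing at α ln 2 and contains nothing about our plots. With 1% sampled, the actual standard error is three to five times larger, even under a true logseries.

The script needs changing first. It should take observed species s, nests n, plot area a and park area A, then solve s = α ln(1 + n/α). With N = nA/a, richness is S = α ln(1 + N/α). Using U = S − s, x = n/(n + α) and X = N/(N + α), the replacement is

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

I will apply the 80% rule to S + 1.96√Var(S), and have each certificate state that it assumes a park-wide logseries without clumping.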